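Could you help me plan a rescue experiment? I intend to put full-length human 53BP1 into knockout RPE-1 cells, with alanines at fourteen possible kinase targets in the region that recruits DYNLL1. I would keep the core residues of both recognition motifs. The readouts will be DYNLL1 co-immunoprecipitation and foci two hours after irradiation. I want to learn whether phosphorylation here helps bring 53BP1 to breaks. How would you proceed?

DYNLL1 grips about eight residues at each motif, well beyond the three-residue core, and an alanine outside the core can weaken binding. In your protein, replacing Ser-1148 causes a modest loss, which adds to the larger loss from replacing Thr-1171 in the second core. Direct weakening of the sites is the probable explanation. A defect in your fourteen-site mutant would therefore not be enough to implicate a kinase.

First, mark each predicted footprint, allowing the core, five or more residues before it and a few after it. Make individual and combined mutants of any candidates that fall inside.

Next, run these beside wild type and a nonbinding version with both cores fully replaced by alanine. Quantify DYNLL1 per unit of 53BP1, watching for partial reductions. Do this for every construct with and without phosphatase, and verify that the phosphate is completely gone. A mutant that still trails treated wild type shows that the residue itself counts. If treatment drops wild type to the level of a mutant that does not itself respond, phosphate at that position probably counts.

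Should a flanking alanine reduce binding, try mutating only the candidates outside the footprints. Check that this version binds normally, and remember that it leaves the retained sites untested.

Then score foci, allowing for redundancy. With the oligomerization domain intact, foci form even when both cores are disabled. With that domain disabled, the Ser-1148/Thr-1171 double mutant loses nearly all of them. You can use that sensitized backbone to expose a hidden defect, provided its parent still forms foci in your cells.

If the full alanine mutant binds and functions normally, call the sites dispensable for those readouts in that backbone. If both fall, let the individual mutants and the phosphatase comparison decide whether to pursue a kinase.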